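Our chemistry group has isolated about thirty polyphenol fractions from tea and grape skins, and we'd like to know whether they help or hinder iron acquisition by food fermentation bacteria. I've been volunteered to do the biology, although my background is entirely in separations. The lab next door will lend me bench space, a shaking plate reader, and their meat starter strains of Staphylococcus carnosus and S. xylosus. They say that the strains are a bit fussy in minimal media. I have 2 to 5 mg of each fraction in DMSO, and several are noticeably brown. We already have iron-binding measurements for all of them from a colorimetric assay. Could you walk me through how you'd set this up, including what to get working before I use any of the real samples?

I'd compare growth curves with and without added iron, first establishing that iron limits growth. Try Chelex-treated RPMI, restoring magnesium, calcium and non-iron trace metals. If growth is poor even with iron, add purified amino acids. Casamino acids (1%) are a fallback, but can contain catechol-like iron carriers that could mask a fraction's benefit, so compare both and keep to one lot. Use plasticware and washed, low-iron precultures, starting at OD 0.01 and 30 °C.

Titrate in EDDHA until growth halves, and confirm that excess iron restores it. Then rehearse with catechin and tannic acid.

Screen fractions at 5, 20 and 80 µg/mL in 200 µL, on three days, with matched DMSO below 1%. Give each condition a cell-free blank, because polyphenols darken, especially with iron, and confirm hits by colony counts.

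Stimulation only under limitation suggests iron delivery, while inhibition reversed by iron suggests withholding. Persistent inhibition suggests toxicity, so retest with catalase, as polyphenols generate peroxide. Finally, compare effects with your binding data.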